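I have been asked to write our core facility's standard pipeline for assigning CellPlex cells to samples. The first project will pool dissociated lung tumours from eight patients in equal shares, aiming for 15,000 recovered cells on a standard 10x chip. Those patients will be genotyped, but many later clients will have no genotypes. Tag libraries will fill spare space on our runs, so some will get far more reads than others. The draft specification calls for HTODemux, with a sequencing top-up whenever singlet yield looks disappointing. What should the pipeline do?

The automatic top-up has to go. In CellPlex-tagged lung tumour cells, HTODemux and GMM-Demux label more and more single cells as doublets once tag depth passes an optimum. We could be charging clients to lose good cells. Reads cannot change what a droplet held, so the effect is technical. My own hunch is that testing each tag separately lets deeply sequenced background pass for a second label. Other tissues won't necessarily behave alike, so every pool gets these steps.

1. I'll assign cells with CellBouncer's demux_tags, which is among the most accurate across depths and has a slight advantage on very sparse counts. I'd also accept deMULTIplex2, though it catches true doublets no better than other callers.

2. Holding the barcodes fixed, I'll run demux_tags and HTODemux at 1%, 10%, 50% and 100% of tag reads. The warning sign is one doublet fraction climbing while the other flattens.

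3. I'll compare with genotypes where available. Otherwise I'll estimate the fraction as D × (1 − Σp²), with p each sample's share and D about 0.8% per 1,000 recovered cells, or 0.4% on high-throughput chips. Here that gives 12% × 0.875, or 10.5%. Real rates can be over double the estimate, so exceeding it cannot be an automatic failure.

4. I'll check the replacement for missed doublets and excess unassigned cells. Those risks keep hashedDrops and hashSolo off my list of equivalents. Default hashedDrops can leave almost every singlet unassigned in noisy data, and with confident.min=0.5 it can, like hashSolo, let more than half of real doublets through.

5. If a client requires HTODemux and it overcalls, I'll try thinning counts or tightening its threshold, then recheck.

About 100 tag counts per cell is a reasonable starting target, though a noisy library could need more. I'm making demux_tags the default and authorising top-ups only when assignments are still improving at full depth.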